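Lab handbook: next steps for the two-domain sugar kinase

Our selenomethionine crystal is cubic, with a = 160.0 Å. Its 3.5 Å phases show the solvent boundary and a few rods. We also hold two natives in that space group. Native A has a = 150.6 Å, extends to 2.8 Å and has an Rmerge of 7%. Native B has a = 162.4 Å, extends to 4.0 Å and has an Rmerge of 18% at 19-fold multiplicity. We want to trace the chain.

Native A has lost about 17% of its cell volume, enough to suggest that the domains may have moved. One averaging operator cannot correct that, so begin with B, whose edge differs by only 1.5%.

1. Check B's outer-shell I/σ. Its Rpim is about 18%/√(19 − 1), or 4%, so its Rmerge is no reason to reject it.
2. Density-modify the selenium map and mask tentative helices, because averaging needs a defined region.
3. Index B consistently and average across the two crystals, using its amplitudes and sigmas. Refine from a near-identity operator, since the packing should be similar.
4. Look for improved connectivity. This order has little documented support, so the map must justify continuing.
5. Search A by molecular replacement with each domain's averaged density separately. This permits domain movement and avoids the errors of crude coordinates. A poor search may indicate an internal hinge.
6. Check that the placements adjoin, because geometry can support a borderline score.
7. Phase from them together, and build only if both domains are readable. Monitor Rfree to catch errors.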